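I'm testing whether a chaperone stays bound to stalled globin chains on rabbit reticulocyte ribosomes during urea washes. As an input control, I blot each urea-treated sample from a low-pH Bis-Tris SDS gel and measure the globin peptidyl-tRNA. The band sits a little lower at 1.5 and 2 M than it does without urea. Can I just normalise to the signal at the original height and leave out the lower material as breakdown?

Digest a portion of every urea-treated sample with RNase A and run it beside the undigested portion. Intermediate urea can make intact peptidyl-tRNA migrate faster, even in SDS, so discarding the lower signal could understate your input.

If the digests form one level row at globin's position, the shift depends on tRNA and is no evidence of protein breakdown or unfolding. Measure the band wherever it sits. Otherwise, check digestion completeness, proteolysis and gel distortion. Evidence for this effect comes from one protein system, so let this control decide for globin.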